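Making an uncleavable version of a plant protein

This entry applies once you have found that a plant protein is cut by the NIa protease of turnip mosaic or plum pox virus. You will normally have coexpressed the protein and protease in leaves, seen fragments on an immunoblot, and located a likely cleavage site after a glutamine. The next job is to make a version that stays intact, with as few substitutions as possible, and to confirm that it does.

Replacing the glutamine with alanine often works, but it can leave the protein cleavable. The probable reason is that the new alanine helps form a site one residue upstream. Check for this before ordering primers.

1. Write out P8 to P3′ with the alanine already at P1. P1 lies just before the cut and P1′ just after it. Use the mutant sequence, because the substitution itself may create the site.
2. Slide the cut one and two residues each way, renumbering each time. One step upstream, the old P5 becomes P4, P2 becomes P1, and your alanine becomes P1′.
3. Flag any register with valine at P4 and alanine, serine, glycine or threonine at P1′. Do so even without glutamine at P1, because these proteases occasionally tolerate other residues there. A valine at the original P5 is therefore the main warning. Asparagine at the new P6 or a basic new P2 adds suspicion.
4. If the upstream register is flagged, change both P2 and P1 to alanine, which alters the P1 residue of both registers. Rescan, since you have added another small residue. If nothing was flagged, start with the single substitution.
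5. Tag both ends, because one fragment may barely accumulate. Test wild type and both mutants together against active and inactive protease.
6. Score resistance by the absence of fragments, since full-length protein can survive partial cleavage. Separately expressed fragments give size markers, but locating a one-residue shift requires terminal sequencing or mass spectrometry.

Always run the test, because the evidence is thin. The remedy rests on one protein with turnip mosaic protease and is unconfirmed for plum pox protease, and the shifted cut is inferred. Changing P2 alone or placing proline at P1′ is untested. Tobacco etch protease needs its own recognition rules.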